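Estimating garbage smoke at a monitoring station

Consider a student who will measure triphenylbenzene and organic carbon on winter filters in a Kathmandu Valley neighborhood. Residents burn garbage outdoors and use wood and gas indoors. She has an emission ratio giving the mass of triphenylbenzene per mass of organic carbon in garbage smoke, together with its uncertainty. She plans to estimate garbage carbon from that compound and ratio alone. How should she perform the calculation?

Divide the airborne triphenylbenzene concentration by the emission ratio:

Garbage organic carbon = T / r.

Here T is the blank-corrected tracer concentration. If T is in nanograms per cubic meter and r is in nanograms per microgram of organic carbon, the result is in micrograms of carbon per cubic meter. Dividing this by total measured organic carbon gives the garbage fraction.

The neighborhood's gas use would matter in chemical mass balance, where several source profiles are fitted jointly to several markers. In those models of Kathmandu Valley winter air, garbage carbon rises by approximately half when the small gas source is excluded. The student, however, is using one tracer and one ratio. Her equation has no list of sources from which gas could be excluded.

The ratio carries its own uncertainty, which passes into the answer. For modest, independent errors, square the relative uncertainties of T and r, add them and take the square root. She should use the division as planned and report the result with that relative uncertainty.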